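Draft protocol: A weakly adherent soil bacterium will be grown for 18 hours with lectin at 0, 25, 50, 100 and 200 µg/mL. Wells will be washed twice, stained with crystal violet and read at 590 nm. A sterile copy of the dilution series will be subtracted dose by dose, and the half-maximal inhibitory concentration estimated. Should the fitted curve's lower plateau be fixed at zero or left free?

Comments: The correction changes along the same axis as the treatment, and is measured without cells. Any part of it that is absent from the real samples gets printed onto the results as a trend in the opposite direction. If sterile staining climbs with lectin dose while the cultures stay level, you will obtain a falling curve, and either fit could assign a potency to an inactive protein.

Added protein can hold more crystal violet in sterile medium than in culture, probably because it coats plastic more freely there, so subtracting it risks false inhibition. To see whether you have a curve worth fitting:

1. Plot raw culture and sterile readings from the same plate against dose.
2. Subtract only the sterile zero-dose value, with buffer matched throughout, from every culture.
3. Report the sterile series separately as interference. Where it clearly exceeds the cultures it cannot be their background, and forcing values to zero would conceal that.
4. Fit an inhibition curve only if treated cultures fall clearly below buffer cultures across independent experiments.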